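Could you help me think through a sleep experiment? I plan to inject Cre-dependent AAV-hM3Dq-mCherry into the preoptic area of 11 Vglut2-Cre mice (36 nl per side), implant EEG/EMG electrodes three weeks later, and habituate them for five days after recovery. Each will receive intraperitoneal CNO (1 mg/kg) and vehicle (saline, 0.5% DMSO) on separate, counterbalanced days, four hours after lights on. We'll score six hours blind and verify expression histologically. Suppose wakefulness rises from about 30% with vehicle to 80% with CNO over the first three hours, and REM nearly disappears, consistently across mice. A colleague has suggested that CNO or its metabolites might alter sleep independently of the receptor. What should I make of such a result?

You should read it as strong evidence that activating these preoptic glutamatergic neurons promotes wakefulness and suppresses sleep, including REM. A receptor-independent action of CNO is very unlikely to explain a change that large.

Your colleague's concern has a real basis. Mice convert a little CNO to clozapine, which acts on several receptors involved in sleep. For that to explain your result, though, 1 mg/kg would have to add about 90 minutes of wakefulness in three hours, cutting sleep from about 126 minutes to 36, at a time when mice are strongly inclined to sleep. Off-target effects at this low dose should be modest, and low-level clozapine tends towards sedation or altered sleep structure. Both the size and the direction are wrong for producing sustained arousal. Handling and the injection are shared with the vehicle day, and counterbalancing deals with order.

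CNO could make a small contribution to the REM reduction, but near-disappearance is what you would expect with this much waking. Mice enter REM from NREM, so scarce, interrupted NREM leaves little opportunity for it. I would describe the REM loss as accompanying the arousal, since these figures alone do not demonstrate a separate action on REM circuitry.

Go ahead with the crossover. Report wake, NREM and REM hour by hour, along with sleep latency, bout durations and REM as a fraction of total sleep, using the mouse as the unit of analysis. An mCherry-only group given the same injections is the customary control for publication and would measure any small drug contribution, but I would expect its wakefulness to stay near vehicle levels. With expression confirmed in the target area, you can conclude that chemogenetic activation of preoptic Vglut2 neurons is sufficient to drive wakefulness during the normal rest period.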